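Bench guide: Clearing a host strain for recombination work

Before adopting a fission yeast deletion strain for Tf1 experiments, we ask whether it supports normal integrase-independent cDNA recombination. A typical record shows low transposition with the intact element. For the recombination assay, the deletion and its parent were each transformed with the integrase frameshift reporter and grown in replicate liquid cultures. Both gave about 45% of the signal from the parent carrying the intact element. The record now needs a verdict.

1. Check which element each host carries. Integrase protein boosts recombination without catalysis, so hosts making it need a stable, catalytically dead reference. Here both carry the frameshift, making the existing control appropriate.

2. Divide the deletion's recombinants per viable cell by the parent's frameshift value, because only the host differs. Here the ratio is about one.

3. If replicates agree closely, clear the strain, since integrase-independent recombination shows no detectable defect. This verdict needs no further control, although it does not establish why transposition is low.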